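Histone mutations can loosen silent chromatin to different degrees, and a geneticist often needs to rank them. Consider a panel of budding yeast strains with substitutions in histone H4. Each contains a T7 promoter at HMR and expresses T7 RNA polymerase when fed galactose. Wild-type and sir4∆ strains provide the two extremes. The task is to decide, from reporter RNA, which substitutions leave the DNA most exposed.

Most beginners would propagate the whole panel in galactose and harvest once. This compresses the scale on which the mutants must be ranked. Even intact silent chromatin admits T7 polymerase given long enough, and a range of a hundredfold or more shrinks to around two- or threefold.

To preserve that range, make the exposure brief.

1. Withhold galactose from all plates and starters, and grow triplicate cultures in 2% raffinose to OD600 0.7.
2. Reserve uninduced cells, then add galactose to a final 2%.
3. Snap-freeze samples at 0.5, 1, 2, 4 and 8 hours, keeping the density constant with warm galactose medium.
4. Quantify reporter and control RNA by random-primed RT-qPCR, and verify comparable polymerase levels by immunoblot.
5. Divide reporter/control in sir4∆ by reporter/control in each test strain. Smaller quotients mean weaker protection.

Rank all strains at one stated time, usually two hours. That guideline rests on one locus and expression system, so first confirm that sir4∆ is strongly induced while wild type stays close to baseline. The ranking cannot separate effects on polymerase binding from effects on later steps.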